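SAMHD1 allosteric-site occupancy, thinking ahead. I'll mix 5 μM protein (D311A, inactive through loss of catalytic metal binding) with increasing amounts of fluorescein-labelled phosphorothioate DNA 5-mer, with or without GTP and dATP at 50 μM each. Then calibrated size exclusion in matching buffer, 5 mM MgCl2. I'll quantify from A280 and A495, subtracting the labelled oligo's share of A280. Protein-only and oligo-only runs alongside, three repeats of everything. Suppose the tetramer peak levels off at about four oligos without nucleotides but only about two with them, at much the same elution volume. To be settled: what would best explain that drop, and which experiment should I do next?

The obvious reading is competition at the allosteric sites. A tetramer has four pairs of these, each normally holding GTP and a dNTP. Four oligos without nucleotides suggests one per pair. Two with nucleotides, at the same elution volume, suggests that the tetramer stays assembled while GTP and dATP take over about half the pairs. A plateau at two as oligo increases favours a preferred mixed state, since simple competition at equivalent sites should be overcome by enough oligo.

Could D311A be creating this? It would have to change the allosteric pockets or subunit contacts, and do so in a way that alters the response to nucleotides. Asp311 binds the catalytic metal within the active site, separate from those pockets. The same protein is used in both conditions, and it forms tetramers in both, so there is no sign of an assembly defect. The mutation also keeps the experiment interpretable, because active enzyme would consume the dATP during incubation and chromatography. It is an unlikely source of the drop.

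The size of the change is also beyond what the absorbance calculation could produce. Bound nucleotides add roughly 10–15% at most to the protein's A280, whereas halving the ratio would require doubling it.

Next experiment: measure the nucleotides in the tetramer peak. Collect it at saturating oligo, denature the protein, and quantify GTP and dATP by ion-pair HPLC, subtracting the free nucleotide in protein-free buffer fractions. Concentrate or scale up enough to see bound nucleotide above that background, and use a nucleotide-only tetramer as the full-occupancy reference. Replacement predicts about two GTP per tetramer instead of four, with a corresponding fall in dATP, allowing for any held in the catalytic sites.

Competition holds as the best explanation, most likely giving a mixed tetramer with about two oligos and nucleotides in the remaining allosteric sites.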